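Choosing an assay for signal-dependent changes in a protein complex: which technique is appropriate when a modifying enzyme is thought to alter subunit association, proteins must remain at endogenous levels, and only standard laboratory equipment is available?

Use co-immunoprecipitation of the endogenous complex, followed by quantitative western blotting. Pull down one subunit and measure its partner with and without the signal, each with and without inhibition or knockdown of the enzyme.

If the complex is abundant and little is enzyme-bound, a subunit IP can hide a change confined to that pool. In that case, also pull down the enzyme and compare the ratio of the subunits that come with it. This can take milligrams of lysate and only works if the binding survives washing, so pilot it first.

Start with 0.5 to 1 mg of lysate in 50 mM Tris pH 7.5, 150 mM NaCl and 0.5% NP-40. Include protease inhibitors and something to preserve the modification, such as phosphatase inhibitors for phosphorylation or N-ethylmaleimide for ubiquitin and SUMO. Incubate with 2 µg antibody for two hours at 4°C, capture on protein A/G beads for one more, and wash three times quickly.

Run inputs and a matched IgG control, and confirm that the enzyme's activity changed. For subunit IPs, report partner divided by recovered bait, using unsaturated exposures from at least three independent experiments. Choose an antibody that binds away from the modified region, and confirm with the reciprocal IP.

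If the complex falls apart during washing, crosslink cells first with about 1 mM DSP. Blue native PAGE or a sucrose gradient is better for seeing distinct subcomplexes, or when no antibody works for IP. Proximity ligation suits scarce material or questions of location, although it reports closeness rather than binding.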